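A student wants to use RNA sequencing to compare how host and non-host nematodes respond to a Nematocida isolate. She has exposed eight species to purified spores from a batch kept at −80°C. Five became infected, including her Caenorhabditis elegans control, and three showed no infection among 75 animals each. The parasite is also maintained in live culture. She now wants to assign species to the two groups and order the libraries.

The usual approach is to trust the negatives because the control worked, but that control shows only that the spores can still infect an easy host.

Question 1. How could her groups be wrong?

Answer. Time at −80°C can strip a preparation of its ability to infect a barely susceptible species while leaving it infectious to C. elegans. Her five positives are sound, but any of the three negatives could be a weak host. She would then interpret its gene expression as a non-host response.

Question 2. What should she do before ordering libraries?

Answer. Above all, she should repeat the negatives with never-frozen spores straight after purification. She times larvae to be ready when she harvests the live culture, with at least two strains per species. That day she purifies the spores, filters out worms and eggs, counts, and plates, holding them only briefly on ice. All species receive equal doses, including a higher level, beside C. elegans and spore-free controls. She runs perhaps three rounds, with a new preparation and controls for every round or staggered group. She scores meronts and spores at about 72 hours at 23°C and revisits negatives at 120 hours, recording spore age, storage history, and infected and total numbers.

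Question 3. How should she then label the species, and what remains uncertain?

Answer. A species infected only by fresh spores is weakly susceptible and leaves the non-host group. One that stays clear is labelled "no infection detected" under the stated conditions. The 95% upper bound is about 3/n, or 4% for 75 animals, and applies only to that inoculum.

The storage loss itself has little evidence behind it. Its speed and cause are unknown, and more spores may not make up for it. Before using frozen stock for the sequencing exposures, she should test one preparation fresh and after the planned storage, keeping doses and strains identical. The least susceptible host infected by fresh spores belongs in that test and becomes her sensitivity control afterwards.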